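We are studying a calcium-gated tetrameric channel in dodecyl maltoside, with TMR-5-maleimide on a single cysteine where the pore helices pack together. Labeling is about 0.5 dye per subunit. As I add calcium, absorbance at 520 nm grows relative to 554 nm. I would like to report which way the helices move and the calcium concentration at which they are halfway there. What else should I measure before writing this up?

Reporting that calcium draws the helices together could get the motion backward. The 520 nm band reflects stacked dyes, and your nearly linkerless label needs orientational freedom to stack. An opening gate may supply it. That explanation is unproven and the evidence is narrow, so check the band against known open and closed states.

Measure proximity through homo-FRET, which depolarizes emission when identical dyes are close.

1. Make a second batch at 0.05 dye per subunit, so most labeled channels carry one dye.
2. Titrate both batches, recording r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. The letters give excitation and emission polarizer orientations. If sparse r stays flat while heavy r rises, the sites are separating.
3. Verify that mean lifetimes hold constant across batches and calcium levels, since quenching can mimic that rise.
4. Fit anisotropy decays with two exponentials, sharing the slow time between batches at each concentration. Missing initial anisotropy reveals very fast transfer.
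5. Fit separate sigmoids to anisotropy and A520/A554. Report the anisotropy midpoint alongside functional data, without converting to distances.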